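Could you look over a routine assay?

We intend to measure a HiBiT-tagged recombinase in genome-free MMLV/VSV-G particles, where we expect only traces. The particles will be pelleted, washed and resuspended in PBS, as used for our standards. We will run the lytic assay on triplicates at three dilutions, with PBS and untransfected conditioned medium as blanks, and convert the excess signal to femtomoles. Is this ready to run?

Many people would ask about phenol red dimming the light, but your washed particles and standards are both in PBS.

I would look instead at what your negatives leave out, which is the whole delivery system. Such systems are seldom guaranteed inert, and whatever they do is then attributed to their payload. Fly physiologists meet this with Gal4, a driver used to express genes in muscle. It can itself reduce responses to transmitter packets, by an unknown route, so comparison with wild type wrongly implicates the expressed gene.

Your particles stand where the driver does, and your blanks are the wild type. You would overestimate the recombinase, and might assign femtomoles to a sample with none. Untagged MMLV/VSV-G particles give lytic signal even when both those blanks read negligibly, possibly because particle peptides weakly complement LgBiT. Tight triplicates and linear dilutions won't expose it.

Before running, add about three independent preparations with untagged recombinase, pelleted and washed identically. Measure p30 by ELISA, and read both types undiluted, at 1:10 and at 1:100 on one plate. Subtract buffer, then the untagged signal scaled to the same p30. Convert the remainder only if it exceeds three standard deviations of the untagged preparations. Otherwise, report the recombinase as undetected above particle background.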